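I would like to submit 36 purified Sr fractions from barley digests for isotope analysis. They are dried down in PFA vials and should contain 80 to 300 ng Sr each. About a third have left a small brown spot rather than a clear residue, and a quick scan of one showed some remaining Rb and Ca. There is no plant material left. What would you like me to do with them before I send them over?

Please oxidise the brown residues and check the Rb and Ca before sending them. The colour is most likely organic matter from the resin or barley, which can destabilise the signal, and the samples should be quite recoverable.

Add about 200 µL of concentrated nitric acid and 50 µL of high-purity 30% hydrogen peroxide to each brown one. Let the fizzing subside, cap and heat at about 100 °C for a few hours, then cool, open and dry down. Repeat until the spot is pale or gone.

Next, redissolve all 36 and screen about 2% of each for Sr, Rb and Ca, since clear residues can be impure too. Rb matters most because it overlaps 87Sr. As a working guide, repeat the column if Rb/Sr exceeds about 0.001 or Ca exceeds Sr, and send me the figures for borderline cases.

For that second pass, load in 3 M nitric acid onto 100 to 200 µL of fresh, precleaned Sr resin, wash with about 2 mL of the same acid and elute with 2 mL of 0.05 M. Try a standard of similar size first, and keep every load and wash until recovery is confirmed. Carry a blank through everything.

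Finally, dry with a drop of nitric acid and send them tightly capped, with the blanks and a list of Sr amounts and treatments.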